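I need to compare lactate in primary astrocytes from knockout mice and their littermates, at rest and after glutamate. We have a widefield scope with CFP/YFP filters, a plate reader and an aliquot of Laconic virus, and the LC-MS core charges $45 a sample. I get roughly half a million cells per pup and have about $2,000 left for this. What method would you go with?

I'd use Laconic for the main comparison, backed by an enzymatic assay of released lactate. Imaging needs few cells and gives you rest and glutamate responses in the same astrocyte.

- Plate about 30,000 to 50,000 cells per coverslip, keeping pups separate. Test the virus on spare wild-type cells first, since you have only one aliquot.
- Excite through the CFP filter and collect both emissions every 5 to 10 seconds. The donor/acceptor ratio rises with lactate. Record five minutes of baseline, then apply 100 µM glutamate, holding glucose and temperature constant.
- Finish with 10 mM pyruvate without glucose to drive lactate out, then 10 mM lactate as a high reference, so resting values are comparable. Glutamate acidifies astrocytes, so check pH with BCECF on sister coverslips.
- Measure medium from sister wells with a fluorescent or luminescent lactate kit, using serum-free buffer and normalising to protein. This catches increased production hidden by faster export. Allow roughly $500 to $700.

Aim for five or six pups per genotype across at least three litters, and treat the pup as your replicate.

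If the virus disappoints, use a sensitive kit on lysates too. LC-MS is better if you need other metabolites or isotope tracing, but six pups per genotype in two conditions would cost $1,080 for a single time point.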